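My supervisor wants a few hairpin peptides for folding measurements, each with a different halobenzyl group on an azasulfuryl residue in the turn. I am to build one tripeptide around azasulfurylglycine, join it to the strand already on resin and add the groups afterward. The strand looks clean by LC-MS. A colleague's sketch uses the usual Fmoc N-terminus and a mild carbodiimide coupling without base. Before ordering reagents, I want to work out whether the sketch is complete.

The weak point is the hydrogen on the hydrazide nitrogen next to the sulfonyl group. With it present, an activated fragment can fall apart, and I could find that most strands had grown by one residue instead of three. Deprotonation is the suspected trigger, but leaving out base will not save me, because DIC alone can close a sulfahydantoin ring.

I need Fmoc on that nitrogen, which means switching the N-terminus to Alloc. I will give the Alloc tert-butyl ester 1.2 equivalents of Fmoc-OSu and 1.4 of sodium carbonate in aqueous dioxane, holding it at 0 °C for an hour and at room temperature for 18 more. Once purified, it gets 1.5 hours in 1:1 TFA/dichloromethane.

Now DIC/HOBt coupling should deliver the whole fragment. I will cap while the nitrogen is covered, uncover it with 20% piperidine in DMF (twice for 30 minutes), and introduce each halobenzyl bromide with tetraethylammonium hydroxide.

My hairpins may behave differently from the single family behind this chemistry. I will judge coupling from the mass of a cleaved sample, since bead color cannot reveal missing residues.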